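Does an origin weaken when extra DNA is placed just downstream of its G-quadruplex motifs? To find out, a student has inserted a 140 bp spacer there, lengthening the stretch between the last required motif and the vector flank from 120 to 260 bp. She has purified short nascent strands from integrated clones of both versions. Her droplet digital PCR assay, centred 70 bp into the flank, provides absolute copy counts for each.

Droplet counts arise from nascent strands that span the assay target. Because those strands start and end at varying places, coverage forms a peak. Write the count as N = A × f(x), where A is origin activity and f describes coverage at distance x downstream of the last motif's 3′ end.

Her comparison therefore equals the activity ratio multiplied by f(330)/f(190). Absolute counting cannot remove this factor, which could approach a twofold penalty against the spacer construct. Its size is poorly established, so she must cancel it experimentally.

For a stretch of length L, centre the assay D − L bp into the flank. With D = 330, she keeps the 70 bp assay for the spacer construct and designs an insert-specific one at 210 bp for the parent, within about 20 bp.

She should normalise each assay to that line's genomic DNA and a strong endogenous origin, with background measured 5 kb away. Cancellation requires an unchanged peak, so she should profile several distances in at least two clones each. Shifted or broadened profiles rule out single-assay ranking.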